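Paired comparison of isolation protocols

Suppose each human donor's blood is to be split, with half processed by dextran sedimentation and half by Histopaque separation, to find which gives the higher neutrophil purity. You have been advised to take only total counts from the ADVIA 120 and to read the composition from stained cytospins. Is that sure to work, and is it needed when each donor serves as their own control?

Both isolations weaken neutrophils' peroxidase signal, so the analyser counts some as monocytes, and pairing need not cancel this. Yes, microscopy avoids that error, because it identifies cells without peroxidase. Its backing is practical use rather than a numerical comparison.

1. Record each suspension's automated total, because switching gates leaves the sum unchanged.
2. Make a Pappenheim-stained cytospin of each, so that cells can be recognised by appearance.
3. Classify several hundred cells per slide to limit counting error.
4. Choose between the protocols using the slides' neutrophil percentages.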